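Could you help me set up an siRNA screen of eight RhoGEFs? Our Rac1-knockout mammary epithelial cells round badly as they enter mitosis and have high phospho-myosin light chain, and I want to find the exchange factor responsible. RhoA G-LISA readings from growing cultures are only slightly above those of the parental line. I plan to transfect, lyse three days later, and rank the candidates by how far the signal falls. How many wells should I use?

Your defect appears at mitotic entry, but your lysates come from every phase of the cycle. Rac1 loss can raise RhoA specifically in G2, and that excess is diluted in a growing culture. Even a perfect hit might barely move your reading, so establish a usable difference before adding wells.

Prepare each line three ways: vehicle only, a double 2 mM thymidine block for G1/S, and about 9 µM RO-3306 for 16–20 hours for G2. Keep serum and final density matched, and confirm comparable enrichment by DNA content. Lyse on ice as the block ends, because the lines may enter mitosis at different speeds after washout. Compare genotypes within each condition, at equal protein, in three independent experiments. Evidence for the G2 pattern comes from one cell model, so let this pilot choose your phase.

Screen in the fraction where the genotypes separate, checking that each knockdown still arrests properly. Include GEF-H1 as a candidate. A convincing hit should lower RhoA activity and myosin phosphorylation there, and also restore rounding in unsynchronized cells.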